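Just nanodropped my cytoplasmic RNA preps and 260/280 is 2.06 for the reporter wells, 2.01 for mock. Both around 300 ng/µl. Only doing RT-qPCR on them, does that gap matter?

No, that gap doesn't matter. Clean RNA reads about 2.0 to 2.1, and a difference of 0.05 is within ordinary variation between preps. At 300 ng/µl you have plenty, so put the same amount into each RT, typically 500 ng to 1 µg per 20 µl reaction.

The NanoDrop can't reveal leftover reporter plasmid, which carries over even into cytoplasmic RNA and can amplify just like your cDNA. DNase-treat both sets if you haven't already, and run no-RT controls. You want those at least five cycles later than the matching RT samples, and ideally ten. If they're closer, repeat the digestion.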